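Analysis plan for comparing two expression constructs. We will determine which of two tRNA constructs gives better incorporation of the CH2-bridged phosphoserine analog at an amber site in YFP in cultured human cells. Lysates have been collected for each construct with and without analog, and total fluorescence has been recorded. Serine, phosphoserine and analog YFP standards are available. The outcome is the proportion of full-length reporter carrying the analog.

We will compute upper / (upper + lower) from blots of whole Phos-tag gels, deliberately stopped before serine and phosphoserine resolve. The upper band must match the analog standard and require analog feeding. We expect it well above both other forms, against the pKa prediction of an intermediate position. Because that expectation rests on little evidence, the standards will be run first to fix the shortest time giving a compact, distinct band. Conventional phosphoserine timings will be avoided because they can disperse this band and understate incorporation. Smeared gels will be repeated with shorter runs.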